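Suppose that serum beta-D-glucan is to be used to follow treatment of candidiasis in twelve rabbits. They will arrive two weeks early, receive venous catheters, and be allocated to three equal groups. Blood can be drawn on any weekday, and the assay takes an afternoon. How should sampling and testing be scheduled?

The design attributes a blood signal to an infection, in a few costly animals. Any subject that carries the signal beforehand may seem not to respond, and it can be exchanged only if someone looks in time.

This happens with another fungal marker, galactomannan, which is persistently high in some uninfected rabbits. The cause is unknown, so for glucan it is only a suspicion. Such an animal would make treatment look less effective, or cost its group a quarter of its data.

The schedule should therefore put baseline results ahead of allocation. Assay every rabbit during acclimatization, before catheter placement, which should reveal any high starters. Prespecify a cutoff suited to the glucan kit, and check it against uninfected animals. Confirm positives with a fresh sample and replace the persistent ones. Retest within a day before inoculation, read the results, and then randomize. Only subsequent samples should be frozen for a blinded batch.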